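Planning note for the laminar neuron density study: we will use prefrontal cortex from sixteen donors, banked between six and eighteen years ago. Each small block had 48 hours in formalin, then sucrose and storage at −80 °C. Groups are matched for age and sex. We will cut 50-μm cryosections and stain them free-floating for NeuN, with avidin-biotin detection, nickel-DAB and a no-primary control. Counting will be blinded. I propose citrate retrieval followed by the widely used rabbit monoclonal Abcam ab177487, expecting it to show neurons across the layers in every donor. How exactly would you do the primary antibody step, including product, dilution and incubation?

Six to eighteen years sounds worrying for NeuN, because staining fades with prolonged formalin exposure in some labs' results, though not in others. But these blocks spent only two days in fixative and the remaining years at −80 °C, where chemical change is very slow. Small blocks should fix adequately in that time, sucrose limits ice damage, and citrate retrieval should handle the modest masking. I see no reason to expect a strong storage effect or to change antibody.

Postmortem delay can alter intensity, but nothing here suggests unusually poor tissue, and counting tolerates moderate variation. The familiar NeuN-negative populations, such as Purkinje and mitral cells, lie elsewhere, while Cajal-Retzius cells are too scarce in adult cortex to matter much.

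That leaves antibody supply and penetration. A floating 50 μm section is exposed on both faces, so the longest path is 25 μm. Free IgG diffuses that far quickly, and although fixed tissue and binding to abundant antigen slow it greatly, two days with detergent and a generous volume should suffice. Avidin-biotin with nickel-DAB is sensitive enough that a dilution in the low thousands is a sensible starting point. I therefore expect neurons across the layers in every donor, with more confidence in the antibody choice than in the exact optimum dilution.

I would go ahead with Abcam ab177487, rabbit monoclonal EPR12763. After retrieval, peroxide quenching and an hour in 5 percent normal goat serum, I would dilute it 1:2,000 in PBS containing 0.3 percent Triton X-100 and 2 percent goat serum. Each section would get about 1 mL for 48 hours at 4 °C with gentle rocking, with the no-primary control in diluent alone. Three ten-minute washes would precede the biotinylated goat anti-rabbit secondary. As with any new lot, I would confirm on spare sections that this dilution stains through the full depth, then use the same conditions for all sixteen donors.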